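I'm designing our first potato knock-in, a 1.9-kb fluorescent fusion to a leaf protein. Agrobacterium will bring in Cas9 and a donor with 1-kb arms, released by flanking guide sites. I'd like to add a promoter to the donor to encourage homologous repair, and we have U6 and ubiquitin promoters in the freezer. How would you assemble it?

You're adding a helper that could go in more than one place. Such choices tend to be made by habit, and if the habitual spot is ineffective, the helper itself gets blamed.

Habit here means before the left arm, reading forward. In Nicotiana benthamiana, U6 can be useless there yet about fourfold beneficial when reversed at the right end. That is thinly supported and unexplained, so I can only suspect it in potato. Still, one design could send you needlessly to ubiquitin, or to a bare donor that yields no lines.

Start with U6, despite your insert's length, and try both ends. Make left-forward, right-reverse and promoterless donors, keeping each promoter outside the arms but inside the guide sites. With an intron-containing, in-frame reporter and identical Cas9 and guides, measure leaf signal at two days in three independent experiments. Regenerate with whichever does best relative to the promoterless donor.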